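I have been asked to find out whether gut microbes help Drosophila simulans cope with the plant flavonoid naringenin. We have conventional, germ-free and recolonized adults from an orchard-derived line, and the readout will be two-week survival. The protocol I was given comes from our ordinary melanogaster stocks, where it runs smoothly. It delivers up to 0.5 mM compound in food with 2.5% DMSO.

That solvent level worries me. In melanogaster it can be lethal to germ-free adults even when conventional ones look fine. If simulans is similar, I would credit microbes with handling naringenin when the deaths came from DMSO. Including plain food would flag the mistake, but I would still have to start over.

I will begin at 0.25%. My top stock must be 0.5 mM divided by 0.0025, or 200 mM, added at 125 µL per 50 mL of food. If it will not dissolve completely before filtering, I will lower that dose.

I am borrowing from thin evidence in another species, so I will first compare vehicle and plain food in germ-free simulans for the full fortnight, scoring each sex separately.

All three groups will then get the same solvent level, and each will have both controls. Recolonized flies cannot be assumed tolerant. If vehicle shortens survival anywhere, I will reduce it and repeat. Once the controls agree, I can compare naringenin's effects, each taken against the matching vehicle group.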